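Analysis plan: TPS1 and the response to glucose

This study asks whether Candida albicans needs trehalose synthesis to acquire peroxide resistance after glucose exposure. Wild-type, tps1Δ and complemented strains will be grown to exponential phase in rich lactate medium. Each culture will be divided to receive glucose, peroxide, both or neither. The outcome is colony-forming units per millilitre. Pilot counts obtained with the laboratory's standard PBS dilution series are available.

The main threat to interpretation is death during sample handling. The mutant can lose viability in PBS, apparently through hypoosmotic shock. With d denoting the proportion that withstands dilution, normalized survival equals actual survival × d(peroxide)/d(no peroxide). We will not assume that this ratio is one or that glucose leaves it unchanged. Replication cannot remove such a bias, which could reverse the estimated effect.

1. Only prototrophic, marker-matched strains will be eligible, since uridine auxotrophy could affect the UDP-glucose needed for trehalose synthesis.
2. Diluent validation will precede the main experiment. All twelve combinations of strain and treatment will be held in PBS, fresh medium and 1 M sorbitol for 20 minutes, or the maximum processing time if longer. Recovery will be the colony count divided by the corresponding medium count.
3. Sterile 1 M sorbitol will serve for all quenching, washing and dilution unless recovery is poor. Suspensions of 10⁷ cells/ml will undergo four transfers of 100 µl into 900 µl, giving about 100 colonies per 100 µl. Plating will be prompt and will include earlier dilutions of challenged samples.
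4. Peroxide will be titrated by strain, with a reduced mutant dose that permits detection of change in either direction.
5. Survival will be the challenged count divided by its matching unchallenged count, after accounting for dilution factors. Protection will be survival with glucose divided by survival without it, within one strain and dose. Tests will be two-sided because glucose may sensitize the mutant.
6. Trehalose will be quantified before and after challenge, because enhanced accumulation may require stress.

Pilot counts will neither be rescaled nor used to declare trehalose dispensable. Evidence for the PBS effect is limited, so local recovery measurements will govern the choice of diluent. Any disagreement with the pilot will not be attributed solely to sorbitol if strains or doses also differ.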